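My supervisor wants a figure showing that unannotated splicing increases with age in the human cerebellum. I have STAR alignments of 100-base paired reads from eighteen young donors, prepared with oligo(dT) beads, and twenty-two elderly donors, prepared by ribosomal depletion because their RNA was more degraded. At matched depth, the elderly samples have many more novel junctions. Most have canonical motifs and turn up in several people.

I cannot credit age yet, because preparation changes with it. Depletion keeps intronic repeat RNA, and STAR sometimes explains a slightly mismatched repeat read by splicing it onto a similar copy nearby. I would expect that to affect several percent of spliced alignments in depleted brain libraries, against about one percent with oligo(dT). Everyone shares those repeats, so recurrence is no protection, and neither is a canonical motif.

I will put all forty samples through EASTR first. It asks whether the 100 bases around the donor site align to those around the acceptor, then uses genomic copy number and contiguous matches of the joined exon ends to decide which similar pairs to flag. After deleting flagged alignments, I will check that they were nearly all unannotated.

My figure will show the flagged fraction for each age group beside a fresh count of distinct junctions. I must actually recount, since a percentage of alignments does not tell me what percentage of novel junctions is false. Any leftover excess still needs matched preparations before I attribute it to aging.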